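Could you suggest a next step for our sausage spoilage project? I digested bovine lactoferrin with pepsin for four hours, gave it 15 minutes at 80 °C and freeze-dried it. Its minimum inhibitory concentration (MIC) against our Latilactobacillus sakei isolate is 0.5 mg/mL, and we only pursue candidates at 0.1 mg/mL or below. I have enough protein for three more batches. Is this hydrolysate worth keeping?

Remake it and stop the pepsin at pH 8.0, without heating, before you decide. You missed the cut-off by fivefold, and a heat stop can cost roughly twentyfold. Although lactoferricin survives heating, your crude mixture may contain little of it and depend on less robust components.

For each of your three batches, digest 5% (w/v) lactoferrin for four hours at 37 °C and pH 3.0, using 30 mg of pepsin per gram of protein. Stir 1 M NaOH gradually into half until it stays at pH 8.0. Give the other half your usual heating, cool it, and match the pH and salt. Freeze-dry both without fractionating.

Test them together with intact lactoferrin and a salt-matched enzyme blank, using one inhibition endpoint and concentrations based on starting protein. Confirm digestion by SDS-PAGE.

If the heated MIC is consistently at least four times the unheated one, heating is probably costing you activity. The twentyfold estimate has limited support, so let your own unheated values decide. If they reach 0.1 mg/mL, move on to sausage, including any cooking that follows addition.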